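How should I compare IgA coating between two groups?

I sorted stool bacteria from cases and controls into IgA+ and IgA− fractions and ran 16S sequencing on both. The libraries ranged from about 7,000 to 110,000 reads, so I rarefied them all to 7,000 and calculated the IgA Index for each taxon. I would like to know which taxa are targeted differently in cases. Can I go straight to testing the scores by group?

Go back to your unrarefied counts first. The index can depend on how unevenly a sample's two fractions were sequenced, even after rarefying, and this can create or hide a group difference.

For each sample, record rel_depth = log2(IgA+ reads / IgA− reads) and plot it by group. Its typical effect is not established, so test it by PERMANOVA on Euclidean distances between index profiles. Then fit index ~ group + rel_depth + batch per taxon, controlling the false discovery rate. Report adjusted and unadjusted effects. If the groups barely overlap in rel_depth, resequence or call the comparison confounded.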